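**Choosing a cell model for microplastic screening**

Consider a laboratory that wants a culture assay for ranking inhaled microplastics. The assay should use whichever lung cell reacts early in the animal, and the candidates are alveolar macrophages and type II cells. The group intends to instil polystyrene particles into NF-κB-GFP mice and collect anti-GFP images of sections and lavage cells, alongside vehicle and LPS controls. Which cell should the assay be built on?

A cell type that does not stain in a reporter lung may still be a responder. Twelve hours after carbon nanoparticles, staining can be blank despite good LPS controls, although type II cells in wild-type mice induce chemokines. Whether plastics behave this way is unknown, so check before basing an assay on the images.

First choose the harvest from a time course. In all animals to be stained, count lavage neutrophils and measure Cxcl1 and Cxcl5 in a spare lobe. If LPS fails to stain, repair the staining procedure. If nothing rises after particles, revisit delivery, dose and timing. If the particles stain above vehicle, use the images together with qPCR. If there is inflammation without staining, or no way to check, let qPCR of separated populations decide.

1. Lavage and perfuse the lungs. Inflate them with 1.5 ml dispase and 300 µl of 1% low-melting agarose, and digest for 45 minutes at room temperature.
2. Mince the tissue and pass it through 100, 20 and 10 µm meshes.
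3. Remove leukocytes on anti-CD45 and anti-CD16/32 dishes for 30 minutes at 37 °C, then fibroblasts by 25 minutes of adherence. Verify the unattached type II cells by staining for pro-surfactant protein C.
4. Let lavage macrophages adhere for two hours and rinse twice. A signal from unpurified lavage cannot be credited to them.
5. Assay Cxcl1, Cxcl5, Tnf and Il1b. ΔCt is target Ct minus the mean Ct of Actb and Hprt. Within each population, ΔΔCt is exposed minus vehicle ΔCt, and induction is 2^(−ΔΔCt).

Reject a candidate as unresponsive only when its qPCR stays flat and its positive control works; 0.1 µg of instilled LPS serves for macrophages. Build the screen on a population whose inflammatory genes rise, whether or not it stains.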